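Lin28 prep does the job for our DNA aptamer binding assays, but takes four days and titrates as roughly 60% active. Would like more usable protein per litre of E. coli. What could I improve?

Your best gains probably lie in removing bound bacterial RNA and keeping the zinc knuckles loaded, although 60% active is already respectable. Check A260/A280 first: about 0.6 is clean, while above 0.7 suggests bound nucleic acid.

1. Strip RNA early. Lyse in 1 M NaCl and wash the affinity column extensively at the same salt. If RNA persists, precipitate it from the high-salt lysate with about 0.1% polyethyleneimine. Failing that, try anion exchange, or on-column washes with 4 to 8 M urea followed by refolding with zinc, and recheck activity.
2. Protect the knuckles. Add 50 to 100 µM zinc sulfate at induction, keep 10 µM zinc and 0.5 mM TCEP in buffers, and avoid EDTA.
3. Grow more cells. Try Rosetta 2(DE3) in Terrific Broth, inducing with 0.2 mM IPTG overnight at 18 °C. If much of the protein is insoluble, use an MBP or SUMO fusion.
4. Cut purification to two days. Run the affinity column and cleave any tag overnight while dialysing into about 250 mM NaCl. Next morning, run heparin with a gradient to 1 M, which helps separate free from RNA-bound protein, then flash-freeze aliquots in 10% glycerol.

If activity stays low, add gel filtration to remove aggregates. Also refold the aptamer and titrate it at least tenfold above the Kd, since incomplete binding or two proteins per aptamer can mimic inactive protein. Compare preps by active milligrams per litre.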